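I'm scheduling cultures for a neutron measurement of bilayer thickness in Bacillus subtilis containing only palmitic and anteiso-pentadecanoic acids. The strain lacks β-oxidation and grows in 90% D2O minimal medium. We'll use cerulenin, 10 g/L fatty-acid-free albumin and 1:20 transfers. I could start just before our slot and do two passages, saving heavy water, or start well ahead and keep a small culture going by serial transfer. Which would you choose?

People often worry about stray lipids arriving on the albumin, but your fatty-acid-free grade takes care of that. I'd look instead at what the short schedule assumes, which is that a supply stops dead when its inhibitor goes in. Whenever you flush out a pool, even a small continuing inflow can come to outweigh what is left of the original contents.

Your pool is the native fatty acid, and growth does the flushing. Two passages, about nine doublings, nominally leave 0.25%. The true share could be considerably higher, however healthy the culture looks, and you would be assigning a thickness to a two-chain membrane that you hadn't actually made.

Start well ahead. In this system, clearing native chains and adapting the cells can take five to eight passages, or roughly 22–35 doublings. Whether residual synthesis causes the delay hasn't been established, and the range rests on little evidence, so use it only for planning.

Transfer at an OD600 of 0.8–1.0, adding freshly prepared cerulenin just before inoculation. Each time, also inoculate a tube containing the inhibitor but no fatty acids, which should stay clear. Because a clear tube can't exclude a trickle of synthesis, take cells for methyl ester GC/MS at every passage and watch the iso-branched chains and anteiso-17:0. If they level off, recheck the cerulenin. When they are undetectable, grow your beam sample, and keep part of it for a final analysis.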